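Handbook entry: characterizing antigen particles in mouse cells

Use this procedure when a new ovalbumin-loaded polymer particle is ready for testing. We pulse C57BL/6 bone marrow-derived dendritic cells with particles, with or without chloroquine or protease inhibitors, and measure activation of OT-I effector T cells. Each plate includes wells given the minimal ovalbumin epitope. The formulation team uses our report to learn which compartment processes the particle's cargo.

1. **Stain surface H-2Kb after every inhibitor.** Match the assay's dose, exposure and stimulation. For each mouse, subtract background from both readings and divide drug by vehicle. Chloroquine (25 µM, three hours) can lower HLA-A2 on human dendritic cells while epitope controls look normal. That evidence is narrow, so staining must establish whether mouse cells behave similarly.

2. **Weaken the epitope control.** Titrate it to the response the particles produce, then test drug against vehicle. Excess epitope probably conceals MHC-I loss by saturating T cells. Keep the stain too, because the concern becomes unlikely when both checks pass.

3. **Limit the claim if H-2Kb is low or unmeasured.** Write, "Presentation is drug-sensitive, but reduced MHC-I and impaired processing cannot be separated." The loss could account for any share of the effect, even if every mouse agrees. Treat bafilomycin likewise.

4. **Map the route with drugs that spare H-2Kb and viability.** Try 10 µM MG132, 0.25 µM epoxomicin and 5 µM cathepsin S inhibitor in separate wells. Pretreat for 30 minutes and maintain them through the three-hour pulse. These starting doses come from human cells. If both proteasome inhibitors suppress presentation, confirm cytosolic processing through TAP blockade or an export assay, since drugs give indirect evidence.

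5. **Duplicate the panel with 100 ng/ml LPS added with the particles.** Report a route for each state, because TLR4 signaling can bring the proteasome into play. Whether it does so for particles needs testing. Avoid overnight priming, which can change uptake and, in human cells, sharply reduces the receptor DC-SIGN.

6. **Collect an early and a late readout.** Wash, coculture immediately for 45 minutes and measure CD107a/b, because reversible blocks wear off. Collect overnight interferon-γ from parallel wells to catch LPS enhancement that degranulation may miss.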